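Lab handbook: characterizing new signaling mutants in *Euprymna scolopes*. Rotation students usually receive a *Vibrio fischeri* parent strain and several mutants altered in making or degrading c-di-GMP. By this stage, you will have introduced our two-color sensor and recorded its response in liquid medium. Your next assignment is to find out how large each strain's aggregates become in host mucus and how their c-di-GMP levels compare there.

1. **Prepare a second version of every strain with only constitutive GFP.** Sensor expression increases with c-di-GMP, so side effects can fall hardest on one mutant. A strong aggregator may then look like a weak one, even though the sensor worked in medium.
2. **Inoculate separate animals with each version.** Match the doses and image at about three hours, so that differences can be attributed to the construct.
3. **Take every area and count from the GFP animals, including zeros.** This matters most, because no channel or threshold can recover an aggregate that never formed. Put most of your squid here, since even a hundred or so per strain may leave size differences marginal.
4. **Compare area, number and compactness between versions.** Begin with the highest-signal mutant, which is most at risk, and then check the rest. A pass by the parent clears only the parent.
5. **Resolve disagreements with constitutive mCherry.** An independent label shows which construct is the odd one out.
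6. **Read the sensor only in strains that match.** Outline aggregates in the constitutive channel and calculate (responsive signal − background)/(constitutive signal − background). This normalizes the response to give a relative c-di-GMP level.
7. **Record mismatched strains as not reliably measurable in the host.** Their ratios describe cells behaving abnormally. Supply readings from culture and from seawater under inoculation conditions, and call them indirect. Disruption is compatible with high c-di-GMP but does not prove it.
8. **Test dependence on c-di-GMP without the sensor.** Express a heterologous phosphodiesterase to lower the level, and look for rescue relative to an empty vector.

This precaution rests on limited qualitative evidence. The degree of induction that causes trouble is unknown, and reporter burden is only a proposed cause. Once every strain in your set passes step 4, you may use the sensor for both jobs.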